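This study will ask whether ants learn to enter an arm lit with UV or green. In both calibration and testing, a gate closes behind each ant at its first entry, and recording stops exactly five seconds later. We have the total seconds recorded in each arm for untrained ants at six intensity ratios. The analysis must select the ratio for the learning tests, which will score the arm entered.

The usual first move is to pick the ratio giving equal time, and we will do so. That approach misleads when one light holds animals longer, because it then tends to be dimmed until it loses the first choice. Here the gate fixes every stay at five seconds, so equal time means equal first entries.

We will fit (tUV − tgreen)/(tUV + tgreen), where t is total time, against log intensity ratio. We will take the zero crossing, confirm it with fresh ants, and begin training.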